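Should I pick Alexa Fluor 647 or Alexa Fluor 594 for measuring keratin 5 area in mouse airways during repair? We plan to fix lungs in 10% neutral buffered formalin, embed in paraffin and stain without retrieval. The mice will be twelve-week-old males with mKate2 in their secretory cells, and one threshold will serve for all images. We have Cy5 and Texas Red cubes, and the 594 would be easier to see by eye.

**Best answer:** Those choices are equivalent only if processing wipes out the label already in the tissue. People tend to overestimate such losses, because a molecule can remain detectable long after the cell around it is dead. Pharmacologists meet this in pigmented rat eyes, which can retain a surprising amount of drug through brief formalin fixation, for reasons still unclear.

In your sections, any retained reporter would light up secretory cells beside the basal cells you want. A threshold accepts both, so you could mistake returning secretory cells for an expanding basal layer. For illustration, a true area of 10% beside bright reporter cells covering 30% would read as 40%.

Choose the 647. The fluorescence of mKate2 can persist through formalin, paraffin and dewaxing with no antibody to reveal it, and your Texas Red cube will collect it together with the 594. Raising the threshold won't separate them if they are similarly bright.

Before staining, mount a reporter section with only DAPI, and compare it at identical settings with reporter-negative lung at the same stage of repair. Excite near 640 nm, set your threshold using those controls, and check that reporter bleed-through contributes next to no area.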